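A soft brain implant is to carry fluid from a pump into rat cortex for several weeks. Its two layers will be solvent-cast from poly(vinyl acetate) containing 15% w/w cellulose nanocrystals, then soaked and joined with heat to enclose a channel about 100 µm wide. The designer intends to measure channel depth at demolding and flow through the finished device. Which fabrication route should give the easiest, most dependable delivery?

Begin with what sets the flow. For a shallow rectangular channel of width w, depth h and length L, carrying fluid of viscosity μ at rate Q, the pressure drop is approximately

ΔP = 12μLQ / (wh³).

The depth here is the depth in service. Write it as h = h₀ × b × t, where h₀ is the depth at demolding, b is the fraction left after soaking and bonding, and t is the fraction of that left in tissue. In this approximation, halving either fraction raises resistance eightfold. Choosing a route by h₀ alone ignores both.

Consider b first. Casting alone gives the larger h₀, but for 100 µm channels in this composite b is only about a quarter to a half. Channels heat-pressed on their mold retain their shape, so b is near one. The route follows:

1. Cast from DMF onto PDMS and vacuum-dry for one week at 60 °C.
2. Before peeling, press film and mold between PTFE sheets for one hour at 90 °C. With no optimum established, try the least pressure that carries the channels through bonding.
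3. Soak the demolded layer and a pressed cover overnight in 20 °C water, and bond for 15 minutes at 50 °C.
4. Pass air through each submerged device at 100 µL/h from a 3 mL syringe. Require bubbles only at the outlets and less than 1000 g on the plunger. Roughly 40% will fail, so make extras.

Now consider t, which no bench test measures. Some pressed 100 µm channels pass the air test and then collapse in rat cortex. Pressed 50 µm channels survive bonding, and osmotic pumps feeding them discharge, on average, the expected volume over six weeks. Finally, the exit must stay clear, and two angled side outlets collect less debris than a tip outlet.

The design to build is therefore a pressed 50 µm channel with two side outlets.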